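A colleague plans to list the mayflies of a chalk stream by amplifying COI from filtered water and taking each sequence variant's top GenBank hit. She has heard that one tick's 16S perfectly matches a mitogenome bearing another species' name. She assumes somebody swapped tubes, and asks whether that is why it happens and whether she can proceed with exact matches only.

The match is real: *Ixodes acuminatus* hits a record labelled *I. ricinus* at 100%. A flawed record is the best guess, but blaming swapped tubes goes beyond the evidence. Mayfly references may or may not be similarly affected, and demanding exact matches would not protect her. She should confirm that every plausible mayfly, synonyms included, has references covering her amplicon. A bootstrapped maximum-likelihood tree of that region should then place each variant and its hit among independently identified members of the named species. She should list those that pass and keep the rest provisional until collected nymphs support them by morphology and a second marker.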